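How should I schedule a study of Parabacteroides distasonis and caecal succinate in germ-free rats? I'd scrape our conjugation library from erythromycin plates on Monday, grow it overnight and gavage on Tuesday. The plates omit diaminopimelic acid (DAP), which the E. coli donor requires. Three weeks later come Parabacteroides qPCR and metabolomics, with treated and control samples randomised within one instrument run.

Batch effects are the common scheduling concern, and your single randomised run covers them.

The tight spot is going straight from a two-species mixture, purified by one barrier, into an uninhabited host. Whatever slips past has weeks to multiply, invisible to a test for its partner. Here that would be E. coli, which makes and uses succinate, so it could inflate or mask the change you ascribe to Parabacteroides.

Donors can survive such plates, probably helped by stray DAP or escape from dependence, and appear in germ-free mice. I'd suspect the same of rats, so book two more slots. Freeze Tuesday's culture in doses, and allow two days for aerobic plating of one dose with and without DAP, keeping time in reserve for further counterselection. Then, however clean the plates, allow time for shotgun profiling of caecal DNA, with germ-free, blank and donor-spiked controls. Interpret the succinate only after those profiles arrive.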